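To find out whether amoebae kill cells by draining their potassium, people add potassium chloride and ask whether it protects better than sodium or choline chloride. I've been reading that at high doses those controls block most killing too, possibly osmotically or through ion channels, so a selective effect looks nonspecific.

What I take from this is that an ordinary ingredient, picked for doing nothing, can do the very thing being measured.

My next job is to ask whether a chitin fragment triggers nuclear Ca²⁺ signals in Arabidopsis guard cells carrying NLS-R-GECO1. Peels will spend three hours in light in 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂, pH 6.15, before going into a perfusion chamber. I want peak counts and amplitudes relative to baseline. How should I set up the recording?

My instinct is to keep the same solution flowing and call that rest, which would mean trusting a reference just because it's familiar. If a reference already evokes the response, the treatment has little left to show. Opening buffer would be my sodium chloride, and chitin my potassium.

The amoebae can't tell me which ingredient to distrust, but for these nuclei it's known: 20 µM CaCl₂ drives repeated fluctuations, even alongside 50 mM KCl. I'd count peaks that chitin never caused, and a raised baseline would shrink any that it did.

The salt controls have to be titrated, whereas I can simply drop the active ingredient. I'll open stomata in full buffer, then perfuse the same recipe without CaCl₂ or chelator for a five-minute baseline, imaging every ten seconds. Chitin goes into that same solution for 45 minutes, and a vehicle-only run should stay flat. If the response turns out to need external calcium, I'll compare chitin plus calcium with calcium restored alone.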